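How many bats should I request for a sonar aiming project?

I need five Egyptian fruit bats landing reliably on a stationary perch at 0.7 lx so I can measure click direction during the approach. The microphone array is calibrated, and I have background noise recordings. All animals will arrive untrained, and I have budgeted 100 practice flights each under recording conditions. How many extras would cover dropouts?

Most people would guess a pass rate and divide five by it. But if practice begins at 0.7 lx, expect few or no bats to qualify within your budget. Change the lighting before requesting extras. This species seems to learn a room visually, then lean on memory when it is dim.

Begin at roughly 28 lx with the perch in its final, marked place. Put unreachable food around the room so odor does not give it away, and let the bats discover the reward. Next, vary the release point, with three-minute rests after landings, until each scores 80% on two successive days. Then switch to 0.7 lx in the unchanged room and train until each meets that mark again. Landings after circling count, though you should tally direct ones too. Only then record your sonar data.

Support for this is limited, and longer dim training might work. Take a small first group through both stages, allowing extra flights, and use their pass rate as a rough guide to any further request.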